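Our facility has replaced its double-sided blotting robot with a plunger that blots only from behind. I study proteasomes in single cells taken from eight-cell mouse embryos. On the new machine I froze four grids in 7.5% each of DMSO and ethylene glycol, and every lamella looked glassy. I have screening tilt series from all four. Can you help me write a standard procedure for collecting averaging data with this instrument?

Glassy lamellae arise whenever cooling outruns ice growth, so every cryoprotectant dose above the necessary minimum passes your inspection. Meanwhile, the surplus makes solvent look more like protein, and particles become harder to align.

Your dose suits an 80 µm embryo. A 35 µm blastomere from the 6/8-cell stage vitrifies dependably with about a third as much, 2.33% of each, although 1.75% falls short. Build your procedure around that value.

1. Strip the zona with about 10 seconds in acidic Tyrode's solution, followed by five KSOM washes.
2. Treat with 0.5% trypsin and 1 mM EDTA in PBS at 37°C for no more than 2 minutes.
3. Rinse quickly five times in PBS containing 4% BSA and 0.5 mM EDTA, and separate the cells there with a 50 µm pipette.
4. Equilibrate in KSOM with 1.75% of each agent for 3 minutes, then 2.33% for another 3.
5. Load 2–3 µL onto glow-discharged 200-mesh gold R2/2 grids. Keep cells apart, since clusters vitrify worst.
6. Blot for around 6 seconds at 25°C and 95% humidity and plunge into ethane, ideally within ten minutes of starting dissociation.

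A different plunger can shift the threshold. Once the blotting suits your machine, freeze grids at final doses of 1.75%, 2.33% and 3.5% of each, and inspect several lamellae from each condition. Adopt the lowest that is reliably vitreous, going lower still if all pass.

How much resolution comes from the dose alone has not been established. Check it against your existing grids by comparing contrast at equal thickness and defocus. Also plot 1/d² against ln N, where d is resolution and N is particle number. The slope is 2/B, and a smaller B-factor means better data.

Finally, rule out handling damage by confirming that reaggregated cells form blastocysts and that your average agrees with an intact-cell map.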